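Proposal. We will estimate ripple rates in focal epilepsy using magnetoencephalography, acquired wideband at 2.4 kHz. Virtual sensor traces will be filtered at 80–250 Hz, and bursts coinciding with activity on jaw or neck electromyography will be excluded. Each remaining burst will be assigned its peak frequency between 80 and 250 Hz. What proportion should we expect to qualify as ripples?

Review. Readers will think first of muscle, which your electromyography exclusion already addresses. My concern is that the permitted answers coincide with the selection range. Fleeting signals have energy far from their central frequency, so an intense one can be picked up from outside that range and then be forced to take a value within it.

As written, all your bursts will qualify, by construction. Any gamma bursts admitted would exaggerate the ripple rate. Implanted electrodes are subject to this, but I wouldn't assume the same proportion in magnetic recordings.

Please treat detection at 80–250 Hz as leaving an event's frequency open. Reconstruct the virtual sensors without the band-pass, take one second around each burst, and examine the Stockwell spectrum where the detection envelope crests. Handle line noise, then search from 60 to 500 Hz. Any intruding gamma should appear as distinct peaks below 80 Hz. Report the measured in-band proportion, and give out-of-band events their own rates.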